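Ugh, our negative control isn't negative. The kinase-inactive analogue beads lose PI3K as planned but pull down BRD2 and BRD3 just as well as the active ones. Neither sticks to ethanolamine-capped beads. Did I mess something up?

Probably not. Your control loses PI3K as designed, and the likeliest explanation is that both compounds bind the acetyl-lysine pockets of the BET bromodomains through a feature the inactivating change leaves intact. LY294002 and its PI3K-inactive analogue LY303511, for example, both bind BRD2, BRD3 and BRD4. The clean capped beads argue against the matrix itself.

To check, preincubate lysate for 30 to 60 minutes at 4 °C with DMSO, 10 µM (+)-JQ1 or each free compound, then pull down on both resins and blot for BRD2, BRD3 and PI3K. Try the free compounds at 10 to 100 µM as solubility allows, with DMSO matched.

- If JQ1 and both compounds displace the BETs, you have a shared off-target. JQ1 should leave PI3K alone. Binding of a purified bromodomain would confirm that it's direct.
- If JQ1 competes but the free compounds don't, the linker may contribute to binding, or the free compounds may be too weak to compete. A compound that favours one bromodomain can also look weak when the beads hold both. Test a capped linker version of the compound, or attach it at another position.
- If nothing competes, suspect hydrophobic sticking or chromatin carried on the ligand-coated beads. Lower the coupling density, treat with Benzonase and wash with 500 mM NaCl.

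You can keep using the analogue as a control for PI3K binding. Just remember that an active versus inactive comparison cancels out shared targets, so define background with the capped beads, and look for BRD4 while you're there. If you only want the BETs out of the way, add JQ1 to the lysate routinely, or use competition with a structurally unrelated PI3K inhibitor to define your PI3K-dependent hits.

If these compounds also go on cells, any effect they share could be BET inhibition. Run JQ1 and the unrelated PI3K inhibitor alongside them to separate the two activities.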